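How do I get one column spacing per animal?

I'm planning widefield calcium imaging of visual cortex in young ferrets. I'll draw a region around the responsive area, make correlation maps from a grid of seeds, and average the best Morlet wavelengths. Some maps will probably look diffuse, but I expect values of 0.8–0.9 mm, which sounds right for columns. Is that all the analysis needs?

You also need to know what your code returns when there are no columns. A completely uniform map inside such a region gives about 0.9 mm, probably because the wavelet fits the region itself. Landing in your expected range therefore tells you very little.

For each ferret, fill its own region with a constant correlation and rerun the fit with identical seeds and settings. That gives you a null wavelength to pair with the real one. Run a paired test across animals, and report both values with the confidence interval of their difference. If your code subtracts the mean, check whether it wipes out the constant map. In that case, a smooth, nonperiodic decay with matched noise is the first substitute to try.

Also inspect the maps after broad filtering, say 0.05–3.2 mm, since narrow filters can manufacture periodicity. Modules give repeating patches and a clearly nonlinear curve of correlation against distance. Widespread correlation falls almost linearly.

Matching the null doesn't rule out columns, which could be masked or really 0.9 mm apart. Quote a spacing only for patchy maps that depart from their null, and report it as not established for the others.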